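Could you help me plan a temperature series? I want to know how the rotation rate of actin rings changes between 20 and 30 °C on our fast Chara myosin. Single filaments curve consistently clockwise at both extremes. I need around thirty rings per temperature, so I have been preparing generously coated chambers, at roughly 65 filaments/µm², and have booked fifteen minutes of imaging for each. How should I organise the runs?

Cut the actin to about 15 filaments/µm² first, or you may have almost no rotation to measure. Rings form when filaments curve out of the streams laid down by perfusion, and heavy loading apparently stabilises those streams. At 65, expect sparse rings, probably after your slot ends. Near the onset of collective motion, they should mature in about ten minutes. Verify each chamber's density as labelled count/(area × labelled fraction), then time rotations after maturation. Evidence for this target is narrow, so pilot both temperature extremes, allowing longer where gliding is slower.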